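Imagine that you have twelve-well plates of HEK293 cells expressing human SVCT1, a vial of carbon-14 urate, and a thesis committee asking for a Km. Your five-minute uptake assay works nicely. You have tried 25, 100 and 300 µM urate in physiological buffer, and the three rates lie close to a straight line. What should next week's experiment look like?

You need more urate in solution, and pH 10 will get you to 1.5 mM. Now, somebody will object that half the urate becomes dianion, the cells suffer, and perhaps forty percent of the uptake survives. That sounds rigorous, but the figure to expect is about one hundred percent. Bulk speciation need not dictate transport, and although acid slows SVCT1, that tells you nothing about alkali. We don't know why it copes, and the evidence is slim and confined to brief exposures.

So spend your first plate on a check. Give expressing and mock cells 10 µM tracer at pH 7.4 and at pH 10, the latter buffered with 20 mM CAPS. Keep sodium equal and stay within the linear time window. If net uptake agrees and the monolayers are intact, run your series in alkali and fit v = Vmax × S/(Km + S).

Tell your committee that these are pH 10 constants, and that a Km near your top concentration, which is likely for human SVCT1, is only loosely determined. Do your physiological experiments back at pH 7.4.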